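A hasty reader blames the new cleavage site when trypsinogen, an enzyme precursor, performs poorly with that site replacing its leading segment. Yet losing the segment itself lowers yield and activity, possibly because it also aids folding.

Likewise, deleting the yeast adhesion gene FLO11 smooths colonies and shifts many genes, apparently through shape. But an equally smooth mutant shifts few, so the deletion does something more, possibly through signalling. Each change removes more than was intended.

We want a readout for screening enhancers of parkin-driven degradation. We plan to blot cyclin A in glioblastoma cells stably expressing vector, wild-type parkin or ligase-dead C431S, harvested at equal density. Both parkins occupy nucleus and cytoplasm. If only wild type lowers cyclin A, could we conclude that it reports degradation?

This inference also needs a change to be selective, and any extra loss will be misassigned.

| Change | Intended loss | Also disturbed |
|---|---|---|
| Segment swap | Old cleavage site | Possibly folding |
| FLO11 deletion | Colony structure | Possibly signalling |
| C431S | Ubiquitin transfer | Transcriptional repression |

We could end up screening transcription while calling it degradation.

C431S impairs repression of cyclin mRNA in these cells, so that blot cannot identify the mechanism. Instead, fuse a nuclear export signal to intact parkin's N-terminus, confirm redistribution, match wild-type abundance, and measure mRNA and protein. Expect cyclin A to recover at both levels, while cyclin B protein still falls without its mRNA. Pursue cyclin B as the readout, first checking that its half-life shortens.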